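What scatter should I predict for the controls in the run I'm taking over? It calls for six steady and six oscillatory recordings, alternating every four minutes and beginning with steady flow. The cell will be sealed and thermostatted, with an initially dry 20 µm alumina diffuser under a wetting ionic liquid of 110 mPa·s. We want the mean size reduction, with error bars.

These controls won't have the same past: one precedes treatment and five follow it. Wherever a treatment lingers, such readings split into two groups, and the majority is the biased one.

Here oscillation leaves the diffuser making smaller steady bubbles, probably by wetting its pores internally. I expect one high value, then five perhaps 25–45% lower. It would be tempting to reject the first as a start-up outlier, losing my only true baseline. Even keeping it, I'd underestimate the reduction.

I'll rewrite the schedule, since four minutes is no washout for something lasting half an hour or possibly until drying. With the oscillator tuned off-line and bubble size settled, I'll take all six steady recordings first, then all six oscillatory ones over an equal span at matched outlet flow. The first six will supply my control scatter and drift, reported as repeated measurements of one run.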